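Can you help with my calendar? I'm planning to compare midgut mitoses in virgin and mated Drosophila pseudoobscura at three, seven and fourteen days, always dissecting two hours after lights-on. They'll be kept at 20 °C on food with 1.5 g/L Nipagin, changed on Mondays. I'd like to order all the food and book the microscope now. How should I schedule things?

Daily rhythms would be the standard concern, but your fixed dissection hour controls for them. Look instead at the long gaps between changes, when the groups are free to make their homes unalike. Such differences build with time and can pass for a biological time course.

Only your mated vials will contain larvae. In melanogaster, virgin food can turn slimy, probably for want of their stirring, and the microbes raise gut renewal. Should your species share the problem, a lasting mating effect could appear to fade as the virgins catch up.

Put a two-week virgin pilot ahead of the bookings, using Monday changes and daily inspections for film. If any shows, order food with 3 g/L Nipagin and matched solvent for both groups, enough for transfers every one or two days, including weekends. Allow time to confirm clean surfaces and normal survival and laying at this provisional dose. Then book the dissections, and record every surface at transfer, so that any time point showing no difference can be checked against the state of the food.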